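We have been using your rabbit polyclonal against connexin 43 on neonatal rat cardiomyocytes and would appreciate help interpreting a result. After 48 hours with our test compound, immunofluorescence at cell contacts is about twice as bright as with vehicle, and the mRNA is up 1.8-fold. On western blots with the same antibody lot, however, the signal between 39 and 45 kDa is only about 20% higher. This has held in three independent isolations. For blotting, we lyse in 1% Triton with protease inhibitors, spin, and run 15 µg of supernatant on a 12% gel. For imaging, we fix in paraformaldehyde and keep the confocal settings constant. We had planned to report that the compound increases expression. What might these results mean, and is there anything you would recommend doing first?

The likeliest explanation is that much of the extra connexin 43 is in the pellet you discard. Connexin 43 assembled into gap junction plaques is largely insoluble in 1% Triton, so your blot mainly measures the nonjunctional pool, while your imaging measures the junctional one. Both results could be correct.

I would first compare total, soluble and insoluble fractions from vehicle and treated cells. If you kept the pellets, you can start with those.

- Save some Triton lysate before spinning and add SDS to 2% for the total sample. Spin the rest at about 15,000 g for 15 minutes at 4°C, then dissolve the pellet in 2% SDS buffer, matching the supernatant's volume.
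- Include phosphatase inhibitors, because junctional connexin 43 is enriched in slower-migrating phosphorylated forms. Sonicate briefly and warm in sample buffer at 37°C for 30 minutes, as boiling can aggregate membrane proteins.
- Load equal proportions of each fraction and quantify the whole 39 to 45 kDa cluster. Normalize the total samples to a total protein stain, and include a dilution series, since 15 µg may exceed the linear range for this abundant protein.

If the total rises and the gain is mostly in the pellet, you have more protein, with the extra at junctions. If the pellet gains but the total barely changes, the compound mainly promotes redistribution or plaque retention, despite the higher mRNA. If the difference appears only at lower loads, the original blot was saturated.

Should neither fraction show a clear increase, repeat the staining with an antibody to a different epitope, because phosphorylation or binding partners can alter accessibility. Measuring plaque area and integrated intensity against N-cadherin would also help distinguish more connexin from tighter clustering.

For now, you can report increased mRNA and junctional immunoreactivity. I would wait for the total lysate result before claiming increased protein expression, and use direct SDS lysis for that measurement from now on.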